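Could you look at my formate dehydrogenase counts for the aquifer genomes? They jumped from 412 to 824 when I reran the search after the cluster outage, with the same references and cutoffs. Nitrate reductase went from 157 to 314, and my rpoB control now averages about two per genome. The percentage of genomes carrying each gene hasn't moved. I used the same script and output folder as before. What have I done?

You've almost certainly counted every hit twice, because the rerun added its results to those already in the output folder. Both totals doubled exactly, single-copy rpoB is at two, and the percentages held because a duplicate doesn't change whether a genome has a gene.

The likeliest cause is a line that appends with >> to an existing table. Alternatively, the merge step may use a wildcard that picks up the old combined table or a second set of result files. To tell which, run sort hits.tsv | uniq -d on one genome's raw output, substituting your filename. Repeated lines there point to appending. If the individual files are clean, or you only have a combined table, inspect the command that writes that table and list what its wildcard matches.

The safest fix is to rerun into a new, empty folder. If you need the numbers today, keep one row per genome, protein ID and gene family, which preserves real paralogues. You should get 412 and 157 again, with rpoB near one. If a clean run still doubles, check whether the input list or combined protein file was appended to as well.

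Have the script create a fresh folder for each run, and regenerate any copy-number results made since the outage. Your presence/absence results still stand.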